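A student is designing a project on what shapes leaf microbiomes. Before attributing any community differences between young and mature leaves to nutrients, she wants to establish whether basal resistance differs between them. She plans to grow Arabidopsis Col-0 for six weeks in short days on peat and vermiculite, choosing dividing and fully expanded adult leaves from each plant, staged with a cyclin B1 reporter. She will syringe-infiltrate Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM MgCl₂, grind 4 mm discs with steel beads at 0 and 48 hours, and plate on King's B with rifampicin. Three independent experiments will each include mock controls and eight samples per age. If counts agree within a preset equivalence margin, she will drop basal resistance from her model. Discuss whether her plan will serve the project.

The colony count at 48 hours reflects how many bacteria entered, how well they fed, how many the leaf restrained, and how many ended up in the disc. Dividing leaves have smaller air spaces and may accept less inoculum, but her time-zero samples account for that. They also keep expanding, spreading bacteria over more area. As a rough estimate, this costs a few tenths of a log, which matters only if her margin is tight. Incomplete grinding is unlikely to distort counts from such soft tissue, and rifampicin should exclude most residents of the potting mix.

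The larger concern is what happens while the bacteria are inside. DC3000 is fully virulent on Col-0 and injects effectors that suppress the very defences she wants to compare. Two leaf ages could differ substantially in basal immunity yet support similar growth once that immunity is disabled. Her low dose and early harvest reduce the risk of hitting a population ceiling, but they do not prevent suppression. Most leaf commensals lack this machinery, so they could be strongly affected by a difference that DC3000 barely registers.

Growth also depends on food. A young leaf with stronger defences and richer nutrients could give the same count as a mature leaf with less of both. Equivalence would then lead her to discard immunity and credit its effects to nutrients, which is the mistake this experiment is meant to prevent.

I am fairly confident that the plan measures susceptibility to DC3000 well, but it risks misleading her about basal resistance. I would make two changes. She should add a secretion-defective DC3000 hrcC mutant, which cannot deliver effectors, and run the same age comparison in an immune-deficient host such as bak1-5 bkk1 cerk1. The extra hrcC growth in that host estimates how much these defences restrain bacteria at each age. Only if that gain is equivalent between ages should she set basal resistance aside, and then only for the leaf interior.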